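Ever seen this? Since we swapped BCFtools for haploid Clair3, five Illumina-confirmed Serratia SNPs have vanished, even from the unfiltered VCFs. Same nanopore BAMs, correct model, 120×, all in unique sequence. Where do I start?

Start with the haploid flag. Clair3's --haploid_precise mode drops calls it considers heterozygous, so they can be missing even from an unfiltered VCF. Even SNPs with good depth, quality and allele fraction can get that label, for unclear reasons. A real SNP can also look mixed when methylation causes miscalls on one strand, while haploid BCFtools still reports the majority allele.

Look at the five sites in IGV, noting allele counts by strand, then rerun small windows around them with neither haploid flag, keeping --include_all_ctgs and --no_phasing_for_fa. If they return as 0/1, that's your answer. A strong strand difference points to basecalling error, whereas a mixture on both strands suggests a mixed culture.

If they stay missing, compare pileup.vcf.gz, full_alignment.vcf.gz and merge_output.vcf.gz with --print_ref_calls enabled. A RefCall means the network saw the site and rejected it, so try a bacterial fine-tuned model if one suits your basecaller. No record at all suggests it never became a candidate, so check your BED file, contig selection and the reads' mapping quality. Supplying the sites through --vcf_fn forces them to be genotyped.

Either way, keep BCFtools alongside Clair3 and review the disagreements. Accepting every heterozygous call with --haploid_sensitive can add far more false SNPs than it recovers real ones. Restore a call only when BCFtools and the counts on both strands support it, starting with an allele fraction filter near 0.8 and flagging mixed sites for review. Test any new settings against your whole Illumina set, since recovering these five could also admit false positives.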